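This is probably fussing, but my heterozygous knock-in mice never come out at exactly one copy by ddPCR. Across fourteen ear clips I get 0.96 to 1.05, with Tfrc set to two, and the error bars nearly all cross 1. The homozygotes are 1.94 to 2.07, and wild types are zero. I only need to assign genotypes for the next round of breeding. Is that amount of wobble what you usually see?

Yes, that is normal for ddPCR, and your results are comfortably good enough to assign genotypes. The heterozygotes are all within 5% of one copy, the homozygotes are within about 4% of two, and nothing comes near the gap between them.

Each result is the ratio of two estimates made by counting randomly distributed molecules, so it will rarely land exactly on a whole number. If your error bars are 95% intervals, about one in twenty should miss the true value by chance alone, so an occasional miss among fourteen clips is expected.

For routine calls, I'd take 0.8 to 1.2 as heterozygous, 1.7 to 2.3 as homozygous, and zero or a stray droplet or two as wild type, provided Tfrc has amplified well. Keep a known heterozygote and a no-template well on each plate, and repeat only samples that fall outside those windows or have poor droplet counts. None of the values you describe needs repeating, so go ahead and set up your breeding pairs.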